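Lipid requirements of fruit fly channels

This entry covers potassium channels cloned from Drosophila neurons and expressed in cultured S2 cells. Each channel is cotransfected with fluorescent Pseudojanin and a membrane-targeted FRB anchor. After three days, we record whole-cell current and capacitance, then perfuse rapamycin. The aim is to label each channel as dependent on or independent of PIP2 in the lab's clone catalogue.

1. Always transfect a parallel dish with phosphatase-dead Pseudojanin plus anchor. The active enzyme can consume lipid without rapamycin, enough to nearly extinguish a sensitive current such as mammalian KCNQ1/KCNE1. A before-and-after ratio cannot detect that loss.
2. Include channel-only cells and cells with Pseudojanin but no anchor, to reveal the effects of extra constructs and of the anchor.
3. Patch 10–25 fluorescent cells per group, whatever their current. An amplitude threshold would remove the most inhibited cells.
4. Take drug-free readings two minutes after break-in, so that rundown is comparable, and divide by capacitance.
5. Compute 1 − (mean test density / mean dead-control density) at each voltage. This is the basal inhibition, and it determines what the rapamycin response can tell you. Findings vary across labs and may not carry over to insect cells, so measure it for every clone.
6. With matching baselines, assess rapamycin ratios against time-matched dead controls. With reduced baselines, catalogue the loss. Never enter "independent" merely because the residual current fails to respond.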